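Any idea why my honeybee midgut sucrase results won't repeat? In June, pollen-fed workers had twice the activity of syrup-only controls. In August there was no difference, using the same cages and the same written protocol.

My best bet is that the bees differed before they entered the cages. Midgut enzyme activity depends on age and previous feeding, and workers taken from combs in August may be quite different from those in June. Older bees eat little pollen, while young bees that have already eaten bee bread make poor pollen-free controls. A different source colony, or more Varroa and virus in late summer, could also shrink the response.

The next suspect is the pollen. If it was the June batch, it may have deteriorated, especially if it wasn't frozen. If it was new, its floral source and quality may have changed. Either way, the bees may have eaten less or gained less from it.

The quickest check is to compare the absolute activities from both runs. If the August controls rose to the pollen-fed level, suspect earlier access to pollen. If the pollen-fed group fell to the control level, suspect the pollen, poor intake or older bees. If both fell or both were near the top of the assay range, check your glucose standards and run a dilution series, ideally with any frozen June extracts alongside. Look at activity per midgut as well as per mg protein, since pollen adds protein to both tissue and gut contents and can hide a real increase.

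For the repeat, emerge bees from at least three low-mite colonies in an incubator at about 34°C, using comb with no accessible pollen, and cage them within 24 hours. Split each colony between diets, with at least three cages per diet per colony if you can. Use one frozen pollen batch, weigh what is eaten, and sample at a fixed age, around day seven. Include extract blanks without sucrose, because syrup-fed guts bring their own glucose.

Treat the cage as the replicate. If June involved only one or two cages per diet, that twofold difference may itself have been cage variation.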